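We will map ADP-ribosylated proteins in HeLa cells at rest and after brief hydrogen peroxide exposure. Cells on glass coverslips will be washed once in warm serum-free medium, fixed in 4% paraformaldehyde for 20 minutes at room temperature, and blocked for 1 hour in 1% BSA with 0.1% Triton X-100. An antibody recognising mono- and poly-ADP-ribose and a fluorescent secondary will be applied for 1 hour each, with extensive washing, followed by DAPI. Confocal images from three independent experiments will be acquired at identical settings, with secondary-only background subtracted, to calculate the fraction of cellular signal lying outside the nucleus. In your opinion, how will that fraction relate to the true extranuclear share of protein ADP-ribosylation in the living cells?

Let's start with what formaldehyde immunostaining assumes. It was built for protein epitopes, where the antigen stays put and small molecules either wash away or look nothing like it. Our epitope is ADP-ribose, which is also part of NAD+ and NADH. Those metabolites carry an adenine amino group that formaldehyde can link to nearby proteins, and we add fixative while the cells still contain them. Once tethered, they survive washing and may look like protein ADP-ribosylation to the antibody.

Could we trap enough to matter? Cellular NAD(H) is roughly several hundred micromolar, with a concentrated pool in protein-dense mitochondria, while resting protein ADP-ribosylation is probably orders of magnitude scarcer. Capturing even around one percent could rival the real signal. Recognition will depend on the antibody, but one that accepts both monomer and polymer may well tolerate this presentation. Our secondary-only subtraction cannot correct for it, because the primary antibody is doing the binding.

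We could also err in the other direction if PARP1 makes nuclear polymer during the first moments of fixation. That could matter at rest, but the enzyme is being inactivated, whereas metabolite capture draws on a large pool lying mostly outside the nucleus.

So we should expect the measured fraction to overestimate the true extranuclear share, especially at rest, probably with a mitochondrial-looking pattern. After peroxide, real nuclear polymer should dominate and shrink the error, although NAD+ consumption may also lower the false cytoplasmic signal. To measure the bias, we should compare cold methanol fixation, which doesn't cross-link metabolites, and fix BSA with and without NADH or NAD+ for a washed dot blot. Since methanol can also lose real antigen, we should confirm the distribution by blotting fractions prepared with PARP and PARG inhibitors.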